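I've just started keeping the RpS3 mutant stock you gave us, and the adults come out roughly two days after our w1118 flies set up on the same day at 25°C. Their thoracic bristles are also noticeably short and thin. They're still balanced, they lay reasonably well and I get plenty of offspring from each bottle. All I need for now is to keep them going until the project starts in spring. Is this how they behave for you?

Yes, that's normal for this stock. Short, thin bristles and a delay of about two days at 25°C are the classic Minute phenotype, caused by having only one working copy of RpS3. With the balancer present and plenty of offspring, you have a healthy stock and needn't change anything.

To carry them through to spring, keep them on standard food and tip them every two to three weeks at 25°C. For less work, keep them at 18°C and tip every four to five weeks, allowing for a generation taking a little over three weeks. Keep two or three copies on staggered dates, ideally with one in another incubator, and hold on to each old bottle until you see larvae in the new one. Avoid heavy crowding, and give the bottles a few more days than you would w1118 before expecting adults.

When you tip them, glance at a few flies for the thin bristles and the balancer marker. The mutation is homozygous lethal, so the balanced stock should maintain itself without selection. If a bottle ever produces early flies with normal bristles, discard it and carry on from a backup, because those flies would soon outgrow the Minutes.

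About six weeks before the project starts, bring them to 25°C and expand them for a couple of generations so you have enough virgins. When you outcross, remember that the Minute offspring will emerge after their non-Minute siblings, so keep collecting for several extra days.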